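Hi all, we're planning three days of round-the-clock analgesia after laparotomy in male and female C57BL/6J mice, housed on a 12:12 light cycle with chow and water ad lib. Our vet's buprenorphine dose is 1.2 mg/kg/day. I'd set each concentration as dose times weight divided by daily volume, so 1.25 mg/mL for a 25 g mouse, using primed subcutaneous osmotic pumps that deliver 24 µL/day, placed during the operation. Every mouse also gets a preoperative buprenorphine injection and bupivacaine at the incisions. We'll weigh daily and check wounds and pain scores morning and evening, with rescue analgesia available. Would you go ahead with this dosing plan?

A 25 g mouse at 1.2 mg/kg/day needs 30 µg daily, and 30 µg in 24 µL is 1.25 mg/mL, so the arithmetic holds. Males and females will differ in weight, but setting each concentration individually takes care of that. A few percent of postoperative weight loss would raise the dose per kilogram by about the same few percent, which doesn't trouble me with buprenorphine.

What matters more is whether coverage lapses at any hour. Mice eat and drink mostly in the dark, and less after abdominal surgery, so anything dependent on intake could leave them underdosed through the day. An osmotic pump delivers regardless of behaviour, which removes that concern. The first hours could also be a gap, since drug levels take time to build under constant infusion. Here, though, priming avoids the pump's start-up delay, while the preoperative injection and bupivacaine cover the rise. At the other end, three days uses only 72 µL, within the capacity of the usual pumps with this flow rate.

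The injection and infusion will overlap, so some sedation or reduced appetite is possible, but one is wearing off as the other builds, and the daily weights and twice-daily observations should reveal a mouse that is struggling. The pump adds a wound and a subcutaneous pocket, but it goes in under the same anaesthetic and the wound checks cover it. Some animals may need more analgesia than others, which is what the pain scoring and rescue provision are for.

That leaves the solution itself. Buprenorphine hydrochloride is sufficiently soluble in a suitable, mildly acidic vehicle to reach 1.25 mg/mL. The common injectable is only 0.3 mg/mL, however, so the fill has to come from a more concentrated preparation or from powder. That affects what is ordered without altering the design.

Yes, I would go ahead with this dosing plan, using a stock strong enough to make the calculated concentrations.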